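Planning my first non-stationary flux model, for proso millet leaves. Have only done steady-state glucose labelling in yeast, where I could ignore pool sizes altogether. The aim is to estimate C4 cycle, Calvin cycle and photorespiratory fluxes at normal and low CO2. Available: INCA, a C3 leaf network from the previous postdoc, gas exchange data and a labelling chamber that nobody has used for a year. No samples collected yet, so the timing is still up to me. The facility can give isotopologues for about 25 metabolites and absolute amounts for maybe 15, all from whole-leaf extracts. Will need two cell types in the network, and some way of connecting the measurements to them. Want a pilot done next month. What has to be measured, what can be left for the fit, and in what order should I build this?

Measure labelling time courses, net CO2 assimilation, the chamber's switching time and as many pool sizes as you can. Leave internal fluxes, unmeasured pools, most inactive fractions and the split between cell types to the fit. Pools now matter because labelling speed depends on pool size relative to flux.

1. Test the chamber this week for leaks, leaf-level light and temperature. Aim for gas exchange within a second or two, and quench in the light.
2. Get the C3 model running, then put the Calvin cycle and photorespiration in the bundle sheath and PEP carboxylase in the mesophyll. Proso millet is NAD-ME, so include the aspartate and alanine shuttle, mitochondrial decarboxylation, 3PGA and triose phosphate exchange, and a bundle sheath CO2 pool with leakage. Allow label scrambling through fumarase.
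3. Model each shared metabolite's measurement as a mixture of both cell pools, using INCA pseudo-reactions that don't affect the mass balance. Add unlabelled fractions, especially for malate, aspartate, glycine and serine. Measured amounts constrain the sum, including inactive material.
4. Simulate data and check which fluxes are recoverable before sampling.
5. Pilot at normal CO2 with three replicates at 0, 5, 10, 15, 20 and 40 seconds and 1, 2, 5, 15 and 60 minutes. Establish steady photosynthesis first, and change only the isotope at the switch. Record assimilation beforehand, since infrared analysers under-read 13CO2.
6. Prioritise amounts for aspartate, malate, alanine, pyruvate, PEP, 3PGA, DHAP, RuBP, hexose phosphates, glycine, serine and glycerate, all per leaf area. Measure sucrose and starch accumulation to constrain outputs.
7. Estimate active malate separately, since its plateau can include slowly labelled, non-photosynthetic malate and is only an upper bound. Regress malate M+0 (%) on aspartate M+0 (%) across individual samples from 0 to 20 seconds, and take 100 minus the intercept as the active percentage. This assumes aspartate is nearly all active and both active pools label at similar rates. The gap from the plateau varies and may be small, so compare both in your pilot. If they differ, add a slow malate pool or omit late malate points.
8. Fit from many starting points and calculate confidence intervals, then add low CO2 with its own pool measurements and active malate estimate.

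Expect photorespiration and leakage to be the least well determined. If their intervals stay wide, add a 2% oxygen comparison for photorespiration and constrain leakage with carbon isotope discrimination. If the cell splits are unidentifiable, fix plausible values and report how sensitive the fluxes are to them.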